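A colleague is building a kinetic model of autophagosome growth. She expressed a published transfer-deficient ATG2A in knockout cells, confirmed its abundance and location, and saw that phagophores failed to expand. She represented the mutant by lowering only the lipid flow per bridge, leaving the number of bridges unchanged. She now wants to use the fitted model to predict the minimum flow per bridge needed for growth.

The prediction assumes that the mutant forms bridges normally. Correct abundance and location cannot show that it engages both membranes, and preliminary in vitro evidence suggests some such mutants tether poorly. Her fit could therefore blame slow flow for missing bridges. She should first compare liposome capture on membrane-coated beads at several subsaturating concentrations of each purified protein, including zero. Preserved tethering with reduced transfer would support her assumption. Until then, she should let both parameters vary and state that these data cannot fix the threshold.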